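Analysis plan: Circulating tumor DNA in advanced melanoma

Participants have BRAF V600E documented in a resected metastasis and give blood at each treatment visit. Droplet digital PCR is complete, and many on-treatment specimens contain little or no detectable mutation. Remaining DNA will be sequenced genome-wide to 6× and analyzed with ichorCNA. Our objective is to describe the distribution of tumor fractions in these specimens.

We will impose no upper bound from ddPCR, since missing one locus does not exclude abundant tumor DNA. Nor will we assume ichorCNA's nominal 3% limit: at this depth, even with low-purity settings, estimates may flatten near 5% or descend to zero. We will establish the floor from healthy specimens withheld from normalization and patient specimens with independently established low burden. Results within it will be reported as unquantifiable, and zeros will not imply absence. Results well above it will be retained as plausible tumor signal and compared with the metastasis's copy number profile.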